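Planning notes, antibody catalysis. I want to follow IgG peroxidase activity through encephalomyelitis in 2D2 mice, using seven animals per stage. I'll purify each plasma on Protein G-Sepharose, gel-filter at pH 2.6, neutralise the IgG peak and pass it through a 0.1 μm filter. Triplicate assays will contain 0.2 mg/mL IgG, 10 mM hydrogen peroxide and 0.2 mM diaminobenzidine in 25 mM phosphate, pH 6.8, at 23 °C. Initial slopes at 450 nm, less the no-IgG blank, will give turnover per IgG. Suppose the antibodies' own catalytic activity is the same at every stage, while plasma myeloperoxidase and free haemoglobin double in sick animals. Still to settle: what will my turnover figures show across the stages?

Turnover per IgG should be essentially flat across the stages, within the scatter between animals.

The doubled myeloperoxidase and haemoglobin could mimic a rise only if enough survived purification to supply a real share of the rate. Haemoglobin is the more abundant, but most will wash through Protein G. At pH 2.6 the remainder dissociates into small subunits and loses its haem, and gel filtration separates these from IgG.

Myeloperoxidase, at about 145 kDa, could run with IgG on the sizing column. However, it starts at very roughly one molecule per ten thousand IgG, and a washed Protein G column should reduce that by another hundredfold or more. Any remaining trace then faces the acid step and 10 mM peroxide, which rapidly inactivates it. Doubling so small a contribution is unlikely to be visible with seven mice per stage.

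Every assay contains 0.2 mg/mL IgG, so changes in plasma IgG concentration also drop out. I will average each set of triplicates and compare stages using the mouse as the unit.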